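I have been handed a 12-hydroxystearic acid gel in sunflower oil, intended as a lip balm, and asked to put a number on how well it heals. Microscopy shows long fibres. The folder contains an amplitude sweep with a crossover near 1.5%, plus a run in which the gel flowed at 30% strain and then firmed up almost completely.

What catches my eye is that 30%. It is twenty times the crossover, but tiny compared with smearing balm across a lip. G″ overtaking G′ tells me the gel yielded, and most fibres may still have been intact. Even near-complete healing at 100% could give way to almost none at several hundred.

I'll pick a probe strain from the sweep's linear region and establish G′₀ on a new loading at 1 Hz. Then I'll climb from 100% to 700% in seven equal stages, each lasting 3 minutes and followed by 30 minutes of probing. My number is 100 × recovered G′/G′₀. Dividing by the previous stage would disguise a steady decline.

That climb also accumulates damage, so I need separate loadings at 100%, 700% and around the half-recovery point. Each gets three rounds of 10 minutes' shear and 50 minutes' rest, with identical probing.

I can't assume this balm will fail, since the effect is thinly documented. If it does, I'll examine the rim and repeat on rough plates. I'll quote both extremes with their timings, leading with 700%.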